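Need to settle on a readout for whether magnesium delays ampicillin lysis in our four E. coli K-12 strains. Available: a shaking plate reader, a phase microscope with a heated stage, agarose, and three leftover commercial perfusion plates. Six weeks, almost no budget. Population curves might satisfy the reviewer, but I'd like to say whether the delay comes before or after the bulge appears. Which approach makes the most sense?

Use phase time-lapse on agarose pads as your main readout. It gives you both time to bulging and time from bulge to rupture, which optical density cannot separate, and it costs almost nothing to repeat.

Spend the first week on the plate reader choosing conditions. Try ampicillin at about 2, 5 and 10 times the MIC with 0, 1, 10 and 20 mM added MgSO4, adding drug at an OD600 near 0.1 and reading every five minutes. Include drug-free wells to see whether magnesium changes growth. Pick one drug dose and one magnesium level with a clear delay, and keep the curves for the reviewer.

In week two, pilot 1.5% agarose pads made in the same medium, adding fresh ampicillin once the agarose has cooled to about 50 °C. Put pads with and without magnesium in one dish, separated so nothing diffuses between them, and seal it against drying. Spot exponential cells sparsely, note the contact time, and image at 37 °C every 30 seconds for two to three hours, or faster if bulges last only a few frames. Check the temperature at the pad, since heated stages often run cool there, especially with an oil objective.

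Weeks three to five then cover three independent days per strain, with 50 to 100 cells per condition, leaving week six for analysis. Score both intervals by hand in Fiji with filenames blinded. Keep cells that never burst as censored observations, because dropping them would hide the strongest protection, and compare the paired results by day. If magnesium lengthens only the first interval, the delay precedes bulging. If it lengthens only the second, it stabilises the bulge, and it may do both.

Three perfusion plates leave little room for learning and replication, so save them for adding or removing magnesium after bulges form in one strain. They are also your fallback if cells bulge before you can get a pad in focus. If you use them, run the control under the same flow and score detached bulges separately, since flow may pull bulges off, leaving them to persist as though protected.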